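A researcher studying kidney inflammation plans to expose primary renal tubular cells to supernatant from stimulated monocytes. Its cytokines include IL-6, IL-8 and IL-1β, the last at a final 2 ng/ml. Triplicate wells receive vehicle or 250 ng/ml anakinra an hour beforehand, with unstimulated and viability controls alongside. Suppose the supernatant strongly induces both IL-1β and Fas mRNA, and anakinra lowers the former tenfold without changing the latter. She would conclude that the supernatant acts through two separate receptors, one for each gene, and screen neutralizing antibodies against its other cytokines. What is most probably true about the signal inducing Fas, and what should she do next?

The tenfold fall in IL-1β mRNA shows that anakinra is working, and the viability controls should expose toxicity. The harder issue is whether the treated wells really lack IL-1 signaling. Anakinra and IL-1β have similar molecular weights, so she has about a 125-fold molar excess. That sounds generous, but anakinra is competitive, and cells can respond when very few IL-1 receptors are occupied. With IL-1β at 2 ng/ml, the remaining stimulus could resemble tens of picograms per milliliter, which can still be active.

The two genes also need not have the same dose response. If IL-1β transcription requires a strong signal while Fas saturates at a weak one, partial blockade of a single receptor would produce exactly her result. Triplicates would make that pattern more precise without distinguishing it from two receptors.

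Could another cytokine be responsible? IL-8 is a poor candidate for strong Fas induction in tubular cells, and IL-6 is not an especially convincing one. TNF is plausible in monocyte supernatant and could act redundantly, so I cannot exclude it. Still, IL-1β is known to be present at a high concentration and activates NF-κB, which can drive Fas, so nothing yet requires a second ligand.

I think the Fas signal is most probably IL-1 itself, acting through incompletely blocked receptors, though I hold that with moderate confidence. Before screening antibodies, she should titrate anakinra up to about 10 μg/ml against the supernatant, alongside a recombinant IL-1β dilution series with and without the antagonist, measuring both transcripts. If 2 ng/ml of pure IL-1β reproduces the split at her original anakinra dose, the argument for two receptors disappears. The screen becomes worthwhile if supernatant still induces Fas under blockade that abolishes the Fas response to pure IL-1β.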